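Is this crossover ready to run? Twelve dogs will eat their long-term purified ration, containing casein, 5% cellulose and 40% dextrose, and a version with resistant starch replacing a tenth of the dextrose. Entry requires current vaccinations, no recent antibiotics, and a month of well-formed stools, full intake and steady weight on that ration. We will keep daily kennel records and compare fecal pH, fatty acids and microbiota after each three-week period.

Your baseline relies heavily on one stand-in ingredient, and if such an ingredient makes animals ill, any alternative looks beneficial. Dextrose near this level can give dogs diarrhea, probably by holding water in the bowel. The resulting high pH, low fatty acids and changed microbiota can pass for a starch benefit, even where tolerated starch diets barely differ. Findings vary between labs, so tolerance has to be checked in the dogs concerned.

Your entry rule already does that. The false benefit depends on a sick control, and every dog you enroll will have had a month of normal stools on exactly that food. Run the trial as written, review the kennel records as usual, and use the standing ration as your control.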